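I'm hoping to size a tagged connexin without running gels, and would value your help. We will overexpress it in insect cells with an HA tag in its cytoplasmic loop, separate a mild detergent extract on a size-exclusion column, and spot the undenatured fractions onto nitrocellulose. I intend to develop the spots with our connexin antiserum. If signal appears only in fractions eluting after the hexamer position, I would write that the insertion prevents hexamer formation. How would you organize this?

Your profile will show only the forms that the antiserum detects. On native blots of the overproduced, c-Myc-tagged bacterial channel P66, antiserum misses one mutant's full-size complex, which anti-tag reveals. Anti-tag in turn misses another variant that antiserum detects. Whether connexin dot blots share this weakness is unsettled, but if they do, fractions containing hexamers could look empty.

1. Confirm that the variant reaches the membrane and dissolves in your detergent.
2. Also fractionate extracts from cells with equally expressed, untagged connexin and from cells without it.
3. Spot every fraction on two membranes. Develop one with antiserum and one with anti-HA.
4. Measure channel activity separately with the same controls, since size cannot tell you whether pores work.

A specific hexamer peak with either antibody means that some complex forms. If one antibody detects nothing anywhere, it is uninformative, and more antibody with a longer exposure is the first thing to try. Write that assembly or stability is probably impaired only if both show just smaller forms while wild type assembles fully.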